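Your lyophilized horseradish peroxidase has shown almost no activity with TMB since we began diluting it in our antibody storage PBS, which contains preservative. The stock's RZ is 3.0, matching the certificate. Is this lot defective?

The lot is probably fine. The likeliest cause is sodium azide, the usual preservative in antibody storage PBS and an HRP inhibitor. RZ reflects heme content rather than activity, so confirm with a quick comparison:

1. Dilute stock that has never touched that buffer into plain PBS and storage PBS, each to about 10 ng/mL.
2. Add 10 µL of each to 100 µL of complete TMB substrate. Blue within 15 minutes from only the plain PBS sample implicates the buffer.
3. If neither develops, repeat with fresh TMB/peroxide and freshly reconstituted enzyme. If that fails while another HRP works, send us the lot number for replacement.

Discard the affected dilutions and remake them in azide-free PBS with 0.1% BSA. For storage, add glycerol to 50% and keep at -20 °C.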